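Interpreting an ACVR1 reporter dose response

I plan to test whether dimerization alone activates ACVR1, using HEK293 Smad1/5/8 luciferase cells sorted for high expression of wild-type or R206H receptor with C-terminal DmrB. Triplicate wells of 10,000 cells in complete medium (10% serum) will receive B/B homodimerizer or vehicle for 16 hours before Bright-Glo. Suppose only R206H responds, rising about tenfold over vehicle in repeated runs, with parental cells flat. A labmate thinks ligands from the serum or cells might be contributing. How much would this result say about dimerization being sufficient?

I find it useful to recall what chemical dimerizers were built for: signalling proteins that switch on when brought together, with any necessary partners supplied by the cell. ACVR1 partly fits that description. It normally needs a type II receptor to phosphorylate its GS region, and HEK293 cells supply those receptors along with the Smads. The method also assumes that the compound is otherwise inert, which the flat parental cells support.

The remaining assumption is a quiet background, and here your labmate has a fair starting point. Serum contains BMPs, cells can secrete ligands, and R206H responds to activin A, which wild-type ACVR1 does not use to activate Smad1/5/8. But vehicle wells contain the same serum and the same cells. Ambient ligand acting by itself would raise the baseline, and so would tend to shrink the fold change. It could not create a tenfold rise that follows the dose of B/B.

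To change the interpretation, ligand would have to do little alone yet be essential once the receptors were paired. That is possible, but I think it unlikely. Much of what ligand does is assemble receptors, which the dimerizer is already doing, and serum activin is substantially bound by follistatin and other carriers. R206H also weakens the restraint on the GS region, giving a direct explanation for why pairing activates only the mutant. Repeating the curve with ACVR2B-Fc or in low serum would address the residual doubt cheaply, and I expect the response would persist.

I would take the result as good evidence that forced dimerization is sufficient to activate R206H in these cells without added ligand, while the same treatment does not activate wild type, assuming comparable expression of a functional fusion. I would keep the claim to cells with high receptor expression and their endogenous type II receptors, since it does not show that two ACVR1 molecules signal without partners.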